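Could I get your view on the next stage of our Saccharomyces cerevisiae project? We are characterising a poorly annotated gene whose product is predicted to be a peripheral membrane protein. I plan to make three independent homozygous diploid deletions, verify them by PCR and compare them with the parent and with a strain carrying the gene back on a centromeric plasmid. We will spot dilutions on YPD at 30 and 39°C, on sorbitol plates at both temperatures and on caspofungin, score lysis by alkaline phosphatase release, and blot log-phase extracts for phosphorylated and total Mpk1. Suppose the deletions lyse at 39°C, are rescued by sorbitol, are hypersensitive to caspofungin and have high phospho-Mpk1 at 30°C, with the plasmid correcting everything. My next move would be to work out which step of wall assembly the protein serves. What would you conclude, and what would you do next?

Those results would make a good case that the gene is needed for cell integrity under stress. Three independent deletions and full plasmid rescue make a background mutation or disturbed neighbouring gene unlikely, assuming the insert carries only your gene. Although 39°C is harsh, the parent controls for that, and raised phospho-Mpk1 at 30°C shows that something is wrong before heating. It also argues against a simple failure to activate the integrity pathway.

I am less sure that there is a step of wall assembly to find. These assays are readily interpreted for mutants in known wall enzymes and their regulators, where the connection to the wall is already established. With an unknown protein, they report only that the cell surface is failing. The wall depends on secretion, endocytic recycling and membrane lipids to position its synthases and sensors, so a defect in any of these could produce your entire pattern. All of those explanations still assume that the wall is weak. Could a sound wall fail because it carries too much load? A cell that overproduces or retains glycerol, its main adjustable osmolyte, would draw in water and strain its wall. That could raise phospho-Mpk1, make continued glucan synthesis critical and cause lysis on heating, which sorbitol would relieve. Nothing you propose separates this from weakness, and I cannot say which is likelier.

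I would conclude only that the deletion causes wall stress, and test the load first. Measure intracellular glycerol at 30°C in all three strains, with fps1Δ as a control for retention, and follow their lysis in Zymolyase. Then delete GPD1 and GPD2 together, since either enzyme can supply glycerol.

If glycerol is high, digestion is slow and the double deletion relieves the phenotypes, pursue glycerol regulation. If glycerol is normal, digestion is rapid and nothing is suppressed, a wall defect becomes the better reading, and you can then separate faulty trafficking from faulty assembly.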